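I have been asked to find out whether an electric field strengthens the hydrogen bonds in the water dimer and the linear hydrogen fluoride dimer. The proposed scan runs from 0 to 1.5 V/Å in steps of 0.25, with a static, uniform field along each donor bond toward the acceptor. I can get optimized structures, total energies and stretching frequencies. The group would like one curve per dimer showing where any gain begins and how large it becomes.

I should plot binding energy, with the monomers computed in the same field as the dimer. Length is tempting, but in both systems it is nearly flat out to about 2 V/Å, while binding rises beyond about 0.5 V/Å. My whole scan would sit on that plateau.

First I will optimize each dimer at all seven fields with CCSD/aug-cc-pVTZ and obtain harmonic frequencies. I will do likewise for the free monomers, dipoles aligned with the field. Then I will extrapolate CCSD(T) energies to the complete basis set limit. Wavefunctions can stop converging around 1.5–2.5 V/Å, so I will keep the top point only if it converges.

The quantity for the curves is

D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F).

The monomer runs are the part I cannot economize on. The field lowers a lone molecule's energy, and recycling zero-field values would book that lowering as hydrogen bonding.

D also contains the price of distorting and rotating the partners. To see whether that affects my reading, I will compute interaction energies at zero and at a working field of 1.25 V/Å, freezing each monomer in its dimer geometry and orientation under the matching field. If the trends agree, D is enough. If they part ways, I will show both, with D describing overall stability and the interaction energy describing the contact itself.

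Next comes the donor stretch. I will take its red shift from zero field, remove the shift of the aligned free molecule, and see whether what remains tracks the energies. This is only backing evidence. The shift follows binding qualitatively at stronger fields, but at my 0.5 V/Å point both dimers will red-shift with little change in binding.

I will queue monomers and dimers together and send the group D against F, with lengths and corrected shifts in an accompanying table.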